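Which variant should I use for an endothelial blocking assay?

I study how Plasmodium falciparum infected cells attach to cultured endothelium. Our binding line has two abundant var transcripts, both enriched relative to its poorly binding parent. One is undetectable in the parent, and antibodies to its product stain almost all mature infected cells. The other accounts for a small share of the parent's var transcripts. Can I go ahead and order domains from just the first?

Best answer: Order from both. Your shortcut assumes one PfEMP1 per cell. If cells display two, selection recovers the adhesin together with a passenger. The passenger can be unique to your binding line and stain almost everything, while the actual adhesin was already transcribed weakly in the parent.

Annotate both variants to choose likely binding domains, such as CIDRα1 for EPCR, but exclude neither variant on that basis. Express the domains in the same round and measure their binding to your endothelial cells, with known binders and non-binders as controls. Raise IgG against each, stain both parasite lines, and titrate for inhibition of adhesion beside irrelevant IgG.

Choose the variant for which surface staining, binding and inhibition agree. Failure to inhibit is inconclusive alone, but failure to bind as well suggests a passenger. If nothing binds, check folding and try further domains.

This caution comes from rosetting work, and evidence for co-display covers very few cultured lines. Check yours with cross-adsorbed antibodies in two colors. Extra constructs are much cheaper than immunizing all over again.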